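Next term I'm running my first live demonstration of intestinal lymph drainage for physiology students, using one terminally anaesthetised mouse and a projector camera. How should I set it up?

I'd use a fat meal to show the lacteals, then inject dye to show flow. Give about 200 µl of olive oil by gavage one to two hours beforehand. The mesenteric lymphatics turn milky white, so you have something to show even if the injection fails. Check that your animal approval covers both the gavage and teaching use.

Use isoflurane with scavenging, around 3 to 4% for induction and 1.5 to 2% for maintenance. Ketamine and xylazine, typically 100 and 10 mg/kg intraperitoneally, suit a room without a vaporiser, but depth is harder to adjust. Keep the mouse at 37°C, confirm loss of the pedal reflex before cutting, and have a colleague monitor it while you talk.

Set up the camera before induction, ideally on a dissecting microscope, with angled lighting to reduce glare. Through a midline incision, ease out one jejunal loop with wet cotton buds and locate the mesenteric nodes. Keep everything moist with warm saline, since cold, dry gut drains poorly. A dark backing shows white vessels best, while a pale one suits dye.

Inject 2 to 5 µl of 1% Evans blue just under the serosa with a 30G or finer needle held almost flat. Wait ten seconds before withdrawing, then press gently with a swab. You should see a blue line heading towards the nodes within a few minutes. Evans blue tends to spread, so to show which node drains your loop, use 10 µl of black Chinese calligraphy ink (such as AMI), which stays local and reaches the node within seconds. Don't substitute India ink, which can sit in the gut wall without draining. If nothing moves after five minutes, loosen any stretched mesentery and try a fresh loop. Finish by killing the mouse under anaesthesia and confirming death by your approved method.

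Rehearse in the teaching room with the tracer you plan to use, since ink brands may differ. Record it, so you have a backup video ready on the day.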